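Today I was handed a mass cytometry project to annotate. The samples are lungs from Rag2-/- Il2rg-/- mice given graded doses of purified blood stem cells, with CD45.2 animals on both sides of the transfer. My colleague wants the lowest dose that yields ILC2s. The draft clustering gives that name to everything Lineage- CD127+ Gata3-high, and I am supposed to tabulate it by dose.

That cluster collects whatever the graft made plus any similar cells the host already had. These mice can retain immature Gata3-high lung cells, so even a failed dose might look productive, and CD45 cannot separate them here.

Since the host cells express neither ST2 nor CD25, I will count only cells carrying both. I need untransplanted, equally conditioned lungs run alongside to set that boundary, and I will accept only doses clearly exceeding them. The background is thinly documented and not universally seen, so I must check our colony on this instrument.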